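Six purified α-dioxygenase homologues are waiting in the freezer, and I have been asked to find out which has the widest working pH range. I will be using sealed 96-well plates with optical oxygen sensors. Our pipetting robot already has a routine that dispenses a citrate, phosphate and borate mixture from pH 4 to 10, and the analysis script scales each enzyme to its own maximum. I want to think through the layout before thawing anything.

An α-dioxygenase rate depends on which buffer is present as well as on the pH. Phosphate can remove much of the activity, and the robot would put it in every well. Its effect may differ with protonation and between homologues, so the scaled curves could end up ranking phosphate tolerance. Changing the reservoirs is my priority.

First, I'll prepare a 0.2 M stock for each condition. For 100 mL, I need 1.64 g anhydrous sodium acetate taken to pH 4, 5 or 6 with HCl, 2.42 g Tris base taken to 7, 8 or 9 with HCl, or 1.50 g glycine taken to 9 or 10 with NaOH. I'll titrate at 25 °C and dilute twofold in the wells.

Second, all wells get 2 mM myristic acid and 1% (v/v) Triton X-100, which boosts measured activity. Each plate needs enzyme-free blanks and a pH 7 Tris reference for each protein. I'll take initial slopes in triplicate at 25 °C.

Third, I'll compare Tris with glycine at pH 9 for all six. The inhibition mechanism is unknown and the evidence is sparse, so one homologue cannot vouch for another.

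Fourth, any extra buffer, particularly a sulfonate such as PIPES, HEPES, MOPS or MES, must pass a test. I'll add rising concentrations to the reference, holding pH and ionic strength equal, and drop it if slopes fall by more than the replicates vary.

Fifth, I'll measure starting and final pH. Capacity is 2.3 × C × f × (1 − f), with C the buffer concentration and f = 1/(1 + 10^(pKa − pH)). Acetate at 6 and Tris at 7 give about 12 and 17 mM per pH unit, which should cover roughly 0.25 mM oxygen. Neither holds 6.5 well.

Finally, I'll plot unscaled rates by buffer, keep any jumps visible, and retest narrow peaks in another buffer before ranking. I won't lean heavily on the acidic wells, where the substrate dissolves poorly.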